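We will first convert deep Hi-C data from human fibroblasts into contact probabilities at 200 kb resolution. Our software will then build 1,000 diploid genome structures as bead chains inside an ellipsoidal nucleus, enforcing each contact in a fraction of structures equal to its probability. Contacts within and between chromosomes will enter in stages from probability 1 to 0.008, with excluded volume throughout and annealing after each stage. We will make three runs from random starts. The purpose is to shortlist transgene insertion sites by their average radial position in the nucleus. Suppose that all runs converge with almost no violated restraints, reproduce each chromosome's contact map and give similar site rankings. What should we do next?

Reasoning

Agreement among three random starts makes an unlucky optimization an unlikely explanation for your rankings. Sampling noise is also minor, since averaging 1,000 structures reduces the error to about a thirtieth of the spread between them. Both points establish repeatability, but all three runs share the same inputs and would share any bias.

Reproducing each chromosome's map does not settle that, because a folded chromosome can move from the center to the edge with its internal contacts intact. Hi-C contains no direct measurement of distance to the envelope. Your model must infer radial position largely from contacts between chromosomes, together with packing.

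Those contacts are where the cutoff matters. At 200 kb, the genome has about 15,000 bins. If a bead touches a few beads from other chromosomes in a given cell, its average probability with any particular partner is a few in 15,000, or around 0.0002. That is some forty times below 0.008. You could thus discard nearly all the individually rare contacts that collectively draw active regions inward, while keeping a few outliers. With so little tying chromosomes together, restraints would be easy to satisfy, and chromosome size, compaction, excluded volume and the ellipsoid could set the same wrong ranking every time.

Averaging over two homologs is a smaller concern. It can conceal differences between copies, but you want an average position, so it does not undermine your purpose. The missing contacts do, and none of your stated checks would reveal their absence.

I would hold off on the shortlist and validate the radial positions first. I am quite sure the present checks are insufficient, although the rankings may prove partly right. Compare them with independent lamin B1 DamID or DNA FISH measurements from matching fibroblasts, covering sites predicted to be central, intermediate and peripheral. If agreement is poor, rebuild with a much lower cutoff between chromosomes, and choose insertion sites only once the model predicts positions it was not fitted to.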